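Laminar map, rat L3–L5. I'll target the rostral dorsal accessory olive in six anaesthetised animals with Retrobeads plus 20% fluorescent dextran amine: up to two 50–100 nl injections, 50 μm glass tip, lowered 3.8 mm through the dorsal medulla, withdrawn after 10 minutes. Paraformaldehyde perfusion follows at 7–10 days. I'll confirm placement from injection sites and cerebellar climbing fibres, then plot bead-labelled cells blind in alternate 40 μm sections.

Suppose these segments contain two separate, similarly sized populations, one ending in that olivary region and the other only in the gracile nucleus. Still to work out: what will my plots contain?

A plotted cell records bead uptake somewhere along its axon, so the question is whether gracile-projecting neurons could acquire beads without ending in the olive. The clearest route is leakage along the pipette track through the dorsal medulla, near the gracile nucleus and its incoming fibres. Climbing-fibre labelling would confirm that the olive was hit, but would not exclude this.

To contribute a comparable number of cells, however, leakage would have to reach a substantial part of the gracile terminal field. A fine tip, small volumes and a ten-minute wait limit reflux, while beads diffuse little and are poorly taken up by intact passing axons. A few damaged fibres might be labelled, but a substantial deposit should be visible in the medullary sections. Laterality provides another check, since the spino-olivary projection is mainly crossed and the gracile projection is ipsilateral. If no olivary projection existed, the expected result would be nearly empty plots, with any track-derived cells mainly on the injected side.

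The dextran could spread farther and enter passing axons, including medial lemniscal fibres near the olive. Those belong to neurons in the dorsal column nuclei, however, and neither tracer should cross a synapse to reach their spinal inputs. Any direct spinal dextran labelling is also distinguishable from the punctate bead signal being scored.

The plots should therefore contain essentially the olive-projecting population, predominantly contralateral to the injection and limited to cells whose terminals reached the deposit. The gracile-only population should be absent or contribute a few stray cells, despite its similar size. The plan is sound, and inspecting the whole track and recording each cell's side will identify any animal with an appreciable dorsal spill.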